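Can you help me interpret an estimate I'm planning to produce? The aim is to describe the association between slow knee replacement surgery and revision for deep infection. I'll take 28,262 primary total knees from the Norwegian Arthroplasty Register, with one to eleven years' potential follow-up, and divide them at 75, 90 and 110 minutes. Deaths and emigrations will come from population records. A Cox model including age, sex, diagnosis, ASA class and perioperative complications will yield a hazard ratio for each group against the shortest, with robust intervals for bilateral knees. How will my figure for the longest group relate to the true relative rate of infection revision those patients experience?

If your figure proved misleading despite a tidy analysis, I would first look at the compression of eleven years into one hazard ratio. Contamination during a long operation should mainly cause early infections, whereas late bloodstream infections should depend little on operating time. The ratio could therefore fall towards one over the years. However, Cox estimates are weighted by events, and infection revisions cluster in the first year or two, while only your earliest patients contribute to the last years. As a rough illustration, if two thirds of events occurred at a ratio of 1.5 and the rest at 1.1, you would get about 1.35. That softens the early peak but tells the same story. Serious distortion would need late events to dominate or the association to reverse, and neither is likely.

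The step that model checks cannot see is the recording of the outcome. Registers miss some infection revisions, particularly debridements and cases labelled aseptic before cultures return. Losing a similar fraction in each group lowers the absolute rates but leaves their ratio almost intact. To create a ratio of 1.4 from nothing, capture would have to be about 40% higher after long operations. Hospitals differ in both speed and reporting, but so strong an alignment is improbable.

Your figure should therefore be a reasonable estimate, within its confidence interval, of the relative rate of infection revision in the longest versus the shortest group, averaged over follow-up among patients still alive and unrevised. It compares patients alike in your covariates, including perioperative complications, so show the crude ratio too for the groups as they actually present. Schoenfeld residuals and a split at one year will show whether the early association is stronger. It describes the association you want, although it does not tell you how much operating faster would help.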